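Dear student,

The standard typing PCR for Listeria is meant to tell food laboratories which surface type an isolate has. It reads a few marker genes as proxies. But some strains have gained or lost those genes while keeping their surfaces, so they are filed under type 1/2b, however often the test is repeated. A signature that seems unique among familiar cases may be shared elsewhere. That brings me to your plan.

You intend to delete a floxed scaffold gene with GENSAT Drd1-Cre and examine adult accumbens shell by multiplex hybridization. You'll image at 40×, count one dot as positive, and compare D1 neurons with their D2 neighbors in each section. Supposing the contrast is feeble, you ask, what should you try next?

Your comparison also trusts a proxy to single out one group, and any outsiders it catches will go unrecognized. The driver is your band pattern, and D2 neurons may be your misfiled strains, though the mechanisms differ. For at least one gene, this driver removes the mRNA from most shell D2 cells, perhaps through Cre expression early in life. Feeble contrast could then make you abandon the deletion as a failure when both populations have lost the message.

More sections from the same mice won't decide it. Hybridize Cre-negative and germline-null tissue alongside yours. You need the null because, at one dot, about a fifth of cells lacking the exons can still score positive. Choose thresholds from these controls and score blind. For each cell type, calculate retention from the positive fractions as (conditional − null)/(Cre-negative − null). Call the knockout selective only if D1 comes out near zero and D2 near one.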